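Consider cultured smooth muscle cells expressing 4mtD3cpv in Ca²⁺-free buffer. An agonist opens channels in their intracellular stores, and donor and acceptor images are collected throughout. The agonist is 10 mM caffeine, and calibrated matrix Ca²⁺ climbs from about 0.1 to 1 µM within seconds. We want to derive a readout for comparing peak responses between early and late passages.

The signal follows occupancy, Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺. Take Kd as 0.6 µM and, for illustration, the Hill coefficient n as 1. Resting occupancy is then 0.1/0.7, or 14%. A hypothetical slow leak reaching 0.12 µM gives only 17%, which would favor the more sensitive mito-R-GECO1. Caffeine, however, reaches 1 µM, giving about 63%, a large change short of saturation. Dividing acceptor by donor emission also cancels sensor abundance. Therefore, keep 4mtD3cpv, subtract background, and compare baseline-to-peak ratio changes between passages as usual.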